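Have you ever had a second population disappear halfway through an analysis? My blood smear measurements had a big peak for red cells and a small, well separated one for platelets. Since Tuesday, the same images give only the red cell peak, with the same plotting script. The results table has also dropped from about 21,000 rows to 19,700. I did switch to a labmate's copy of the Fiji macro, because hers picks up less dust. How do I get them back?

Your labmate's macro is almost certainly discarding the platelets as dust. The missing 1,300 rows are about 6% of your objects, which is a plausible platelet share.

1. Run both macros on one image and compare the size range in the Analyze Particles line. Her minimum is probably higher. Restore yours, or try about 1 µm², since platelets cover roughly 2 to 7 µm² and red cells about 40 to 50. Check whether the limit is in pixels or calibrated units.
2. If the sizes match, compare the binary masks. Platelets missing there were lost to a stricter threshold or a cleanup step such as Open, Remove Outliers or a blur, so restore your setting. If they're in the mask but uncounted, check the circularity limit.
3. Rerun the batch with a corrected copy, confirming that you get about 21,000 rows and that the outlines land on real platelets.

If you can't find the difference, go back to your old macro. To deal with dust, measure everything and filter afterwards on stain colour or intensity, since dust and platelets overlap in size. Reprocess anything else you've analysed since Tuesday, too.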